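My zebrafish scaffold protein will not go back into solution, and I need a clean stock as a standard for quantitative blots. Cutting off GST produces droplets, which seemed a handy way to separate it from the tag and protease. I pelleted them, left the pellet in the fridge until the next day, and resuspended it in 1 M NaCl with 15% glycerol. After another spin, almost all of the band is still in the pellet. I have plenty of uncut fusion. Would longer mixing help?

Start again with fresh fusion, and try arginine on a young pellet. Longer mixing lets the material age further, and your buffer may be unable to dissolve it anyway. Yeast Edc3 and Pat1 condensates, for example, resist salt and glycerol and form at submicromolar concentrations, so a little extra volume is no cure. Arginine dissolves them, with less needed after an hour than after a day.

Within an hour of droplets forming, test pH-adjusted arginine at 0, 50, 100, 250, 500 and 750 mM, alongside salt and glycerol, at matched protein concentrations. Inspect by microscopy and spin. Recovery is the supernatant band intensity divided by the band from the same volume of unspun mixture. Pick the lowest dose giving almost complete recovery.

Next, confirm that a trial pellet redissolves, because a concentrated stock may need more and preparative yields are not established. Then cleave the batch, pellet promptly, rinse briefly and resuspend immediately in the chosen buffer. Clarify with arginine still present, and save every fraction until a gel locates your protein.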